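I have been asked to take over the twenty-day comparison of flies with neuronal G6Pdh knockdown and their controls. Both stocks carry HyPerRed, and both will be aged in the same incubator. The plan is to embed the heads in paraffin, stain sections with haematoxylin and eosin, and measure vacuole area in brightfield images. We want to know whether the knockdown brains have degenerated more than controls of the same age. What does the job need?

The combination of HyperRed stocks and nearly three weeks of knockdown makes me pause. There is anecdotal evidence that this sensor goes dark in older neurons with an impaired pentose phosphate pathway, while controls fade less. If I were estimating peroxide from red fluorescence, I would need to show that it was visible and responsive in both groups.

But my numbers will come from holes in stained sections under transmitted light. The sensor contributes nothing to that image. Whether it is working, disabled or scarce, a vacuole has the same outline. An ordinary age-matched comparison is valid for this histology, so I have no reason to add a fluorescence pilot or collect the flies earlier.

The work is then routine.

First, I will collect flies of the same sex over the same eclosion window and keep several vials per genotype, with matched density, food and transfer schedules.

Second, at twenty days I will fix and embed the heads, putting both genotypes into every processing batch. I will cut them at one thickness and in one orientation, and stain the slides together.

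Third, I will have someone code the slides. Before looking at them, I will set rules for telling vacuoles from tears and for rejecting folded sections.

Fourth, I will photograph matching anatomical levels and divide total vacuole area by the brain area examined. Sections from one head will be combined into a single value, because they are not independent animals.

Finally, I will decode the slides and estimate the difference between genotypes with a confidence interval, allowing for vial and batch. I will keep the twenty-day collection as planned and read a clearly larger vacuole fraction in the knockdown as more neurodegeneration.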